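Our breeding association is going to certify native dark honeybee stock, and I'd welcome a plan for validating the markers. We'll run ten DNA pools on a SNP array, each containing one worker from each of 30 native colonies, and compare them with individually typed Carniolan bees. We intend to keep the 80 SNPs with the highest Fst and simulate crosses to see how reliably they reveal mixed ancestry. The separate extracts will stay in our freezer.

Populations can look more distinct in pooled array data than in individual genotypes. In salmon, the excess Fst is roughly 15% genome-wide and 6% at selected markers, but bees need their own measurement.

Choose your 80 SNPs from the pools as intended. Then thaw the extracts behind two pools, genotype them separately, and compare pooled with individual Fst against the same Carniolans. If pooling adds nothing, omit the adjustment.

If there is a gap, the first thing to try is making the simulated populations more alike. Move native frequencies of 0 and 1 to 0.025 and 0.975, or to limits suggested by the true frequencies of alleles the pools scored as absent. For each native frequency f, keep the first Beta(kf, k(1 − f)) draw that is closer to the Carniolan value. Begin at k = 200 and decrease it until simulated parental Fst drops by at least the gap.

Simulate crosses before and after any adjustment, and also with populations uninvolved in SNP choice. Use the panel if it passes throughout. If it passes only unadjusted, type the reference bees individually and reassess before certifying stock.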